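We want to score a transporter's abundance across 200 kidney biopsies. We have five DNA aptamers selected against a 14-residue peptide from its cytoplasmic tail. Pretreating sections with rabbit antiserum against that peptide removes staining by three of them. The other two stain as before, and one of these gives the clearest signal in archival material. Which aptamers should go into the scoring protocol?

The choice depends on what blocking measures, so start from how the signal arises.

Staining falls when antibody obstructs the aptamer's site. A linear epitope can be seven or eight residues long, so this peptide has room for two. The rabbit may have responded to only one, whereas aptamer selection is independent of immunogenicity. An aptamer on the neglected stretch would keep staining at any antiserum dose, just like one bound to the wrong molecule. Dropping both unblocked aptamers could therefore cost you your best reagent, while accepting them could mean scoring another protein.

If a free site exists, peptide held by antibody should still bind aptamer. That prediction gives the first test:

1. Capture the antiserum's antibodies on protein A beads, wash, and divide them.
2. Incubate one half with 3 µM peptide for an hour and the other without. Wash three times, leaving only antibody-held peptide.
3. Give portions of both halves each aptamer separately at 1 µM for an hour, including a blocked aptamer as the negative control.
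4. Wash three times, elute in 0.15 M NaOH, and neutralise with equimolar HCl.
5. Quantify replicates by real-time PCR against standards.

Background binding occurs in both halves, so enrichment = copies with peptide / copies without. A ratio clearly above one, with the blocked aptamer near one, supports separate epitopes.

Next, if the tissue signal depends on target recognition, soluble target should compete for it. Pre-incubate 250 nM aptamer with 12.5 µM recombinant target and stain with the mixture. Signal should drop, while that of an aptamer against an unrelated protein should hold. Confirm by aptamer pull-down from kidney homogenate and an antibody blot.

Admit either unblocked aptamer to scoring if these results agree. Failure with working controls favours off-target binding. Additional tissue targets remain possible even after a pass, so check knockout tissue if available.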